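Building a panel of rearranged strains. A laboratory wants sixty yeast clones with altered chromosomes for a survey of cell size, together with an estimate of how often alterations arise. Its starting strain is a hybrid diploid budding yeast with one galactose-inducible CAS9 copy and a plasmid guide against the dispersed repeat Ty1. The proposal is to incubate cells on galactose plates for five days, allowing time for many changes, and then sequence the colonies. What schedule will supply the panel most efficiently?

Induce for hours, and then switch CAS9 off. In this yeast, only about one cell in a thousand survives on galactose plates, and most survivors have lost CAS9. They average about three alterations, including any recombination that removed the gene. A pulse of a few hours gives a similar yield per clone while leaving most cells alive.

1. Grow the strain without galactose, maintaining selection for the guide plasmid.
2. Plate an uninduced portion on glucose to provide background clones.
3. Wash the remaining cells into liquid medium containing 2% galactose and incubate for 2 or 4 hours.
4. Plate dilutions on glucose, and compare colony counts with the uninduced portion to measure survival.
5. Pick sixty pulsed clones and a set of uninduced ones, without favoring large colonies. Isolate a derivative of each that has lost the guide plasmid.
6. Sequence the derivatives. Count rearrangements and loss of heterozygosity, meaning loss of one parent's version of a region.
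7. Subtract events per uninduced clone from events per pulsed clone. The difference approximates the rate per division, assuming that all induced events arose in one division.

Any survivors from galactose plates are worth keeping, since lacking CAS9 does not make them undamaged. Record the event that removed CAS9 separately, and leave these clones out of the rate because their effective exposure is unknown.

A student may ask, "How much can I trust the short treatment, and what if my clones come out unchanged?"

You can rely on it for high survival and a few alterations per clone on average in this system, although individual clones vary. The rate is less secure, since any Cas9 persisting after the pulse could raise it. If pulsed clones resemble the controls, confirm that the starting culture still carries CAS9 and the guide and that galactose triggers cutting. Then repeat from a verified stock with a 4-hour pulse.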